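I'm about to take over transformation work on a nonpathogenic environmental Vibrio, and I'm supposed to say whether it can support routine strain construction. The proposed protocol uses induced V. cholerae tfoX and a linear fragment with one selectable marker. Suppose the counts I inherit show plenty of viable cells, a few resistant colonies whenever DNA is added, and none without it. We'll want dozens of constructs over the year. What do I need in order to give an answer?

A few colonies, but reliably more than zero, is the pattern that matters. With abundant colonies I'd stay with tfoX, and with none I wouldn't expect extra QstR to help. In between, this second competence regulator may be the bottleneck, and judging by tfoX alone could undersell the strain a hundredfold or more. I can't assume that every weak strain responds, so I need a direct comparison.

I'll set tfoX against tfoX-qstR on pCS32, using independent cultures, no-DNA tubes and a strong transformer. There's little point in qstR by itself, which barely yields transformants.

Growth will be at 30°C with 100 μM IPTG in LB plus 200 mM NaCl, 23.14 mM MgCl2 and 4.2 mM KCl. Then I'll give 300 ng donor in 28 g/liter Instant Ocean and divide resistant colonies by viable cells.

Should both stay low, I'll check quorum sensing, and try deleting luxO if signaling is weak but the LuxR-type regulator is intact. Should co-expression win clearly, I'll write it into our protocol and judge the host on that frequency.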